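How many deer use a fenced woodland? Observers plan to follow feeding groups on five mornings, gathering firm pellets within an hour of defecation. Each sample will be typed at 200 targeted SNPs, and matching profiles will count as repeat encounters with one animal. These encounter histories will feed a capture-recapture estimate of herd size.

Recognising a recapture requires loci called in both samples. With L panel loci and a fraction m missing independently from each sample, about L(1 − m)² remain comparable. Losing a fifth leaves 128 of 200, while losing two thirds leaves about 22. Overlooked matches inflate abundance, and false matches deflate it.

We must therefore minimise m. Calls come from gut cells deposited on the pellet's exterior, while the bulk is largely food and microbes. That suggests freezing pellets and paring off the coating, yet doing so can lose around two thirds of loci. Agitating fresh pellets in lysis buffer loses far fewer, probably because liquid reaches the entire surface while leaving inhibitors inside.

So, at collection, shake each intact pellet in the extraction kit's starting volume of lysis buffer. Immersion alone is insufficient. Take the pellet out, freeze the wash promptly at −20°C, and extract only that liquid within a month.

Performance in deer needs confirming. Use duplicate pellets to measure m, as uncalled loci divided by L, and genotype disagreement before setting matching rules.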